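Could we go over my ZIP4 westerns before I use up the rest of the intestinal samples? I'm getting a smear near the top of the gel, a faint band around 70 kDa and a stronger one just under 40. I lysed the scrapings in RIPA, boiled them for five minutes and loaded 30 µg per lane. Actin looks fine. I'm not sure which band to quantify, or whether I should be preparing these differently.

I'd stop boiling first, because ZIP4 is a multipass membrane protein and the top smear is probably aggregate. Actin wouldn't show this problem.

The 70 kDa band is plausibly full-length ZIP4. The smaller one could be the roughly 37 kDa C-terminal fragment left by ectodomain cleavage during zinc deficiency, provided your antibody recognizes that half. Otherwise, suspect degradation or cross-reactivity.

Split one unboiled lysate, kept cold with fresh protease inhibitors, and compare reducing sample buffer at 37 °C for 30 minutes, 70 °C for 10 minutes, and boiling. Include knockout or knockdown material if available, and a secondary-only strip for mouse tissue.

Don't quantify the current blot. Once the smear clears and the bands check out, report each separately against total protein, plus the fraction cleaved.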